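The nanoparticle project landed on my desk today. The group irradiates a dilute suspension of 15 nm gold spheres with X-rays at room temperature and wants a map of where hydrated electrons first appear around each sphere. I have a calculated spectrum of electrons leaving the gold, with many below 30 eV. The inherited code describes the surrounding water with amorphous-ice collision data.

What sets the thickness of that cloud? For slow electrons it is a random walk, so the elastic table deserves attention first. With ice values the direction changes too rarely for liquid water, and I would draw the cloud too wide, especially for emission under 20 eV. Our spectrum is broad, so tuning a scale factor at one energy would leave errors at others.

Below 100 eV I will switch to liquid-derived elastic mean free paths, converted by σ_el = 1/(nλ_el) with 33.4 molecules per nm³. Angles must come from the companion differential cross sections, weighted by sin θ. Making those collisions isotropic would overdo the deflection, because the momentum-transfer value, σ_el(1 − ⟨cos θ⟩), is some 3–10 times smaller than σ_el.

Not every group finds the same improvement, so the first runs will contain only water. I will compare them with photoinjection distances below 2.5 eV, the 7–8 nm root-mean-square radiolysis separation at 8–14 eV, and approximate slowing-down ranges above a few hundred eV. The gold goes in afterward.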